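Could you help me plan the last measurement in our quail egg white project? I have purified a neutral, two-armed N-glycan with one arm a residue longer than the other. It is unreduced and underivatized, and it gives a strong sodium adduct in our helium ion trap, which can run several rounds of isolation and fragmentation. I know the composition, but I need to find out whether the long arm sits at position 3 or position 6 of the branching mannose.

Plan to make the same fragment in two ways, because its spectrum depends on the order of cleavage. You want the C ion with the branching mannose at its reducing end and only the long arm attached.

First remove the core GlcNAc residues and then the short arm. Fragment the product and measure the losses of 60, 90 and 120 Da. A long 6-arm gives about 4:6:1 here, since the 3-arm came off last. The 90 Da loss leads even for a pure isomer, so choosing the tallest peak would give you the wrong arm. Assign 1→3 only if that loss is at least five times each of the others.

Next, return to the intact glycan and remove the short arm before the core. A long 6-arm should now give about 5:3.5:1.

Allow ±1 on the middle number of either pattern. A higher value that falls short of fivefold dominance suggests a mixture, although a match cannot exclude a minor isomer. These ratios have a narrow experimental basis, so verify both routes on your trap with a known glycan.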